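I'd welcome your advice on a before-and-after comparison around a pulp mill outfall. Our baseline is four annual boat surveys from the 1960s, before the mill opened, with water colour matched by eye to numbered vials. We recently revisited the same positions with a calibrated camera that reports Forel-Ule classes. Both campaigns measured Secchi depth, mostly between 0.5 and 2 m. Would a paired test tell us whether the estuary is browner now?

Your camera covers all 21 classes, but those vials may have covered only Forel's 1-11, omitting Ule's 12-21. A paired test would call that difference browning.

For each baseline year, count turbid samples scoring at least 12. Compare this with recent samples of similar Secchi depth, position and season. If you expect many and find virtually none, set that entire survey aside, however silent its report is about equipment. This cannot prove capping, as green blooms also score low, so look for piled-up 11s or blanks too. If no baseline survives, compare Secchi depths instead.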